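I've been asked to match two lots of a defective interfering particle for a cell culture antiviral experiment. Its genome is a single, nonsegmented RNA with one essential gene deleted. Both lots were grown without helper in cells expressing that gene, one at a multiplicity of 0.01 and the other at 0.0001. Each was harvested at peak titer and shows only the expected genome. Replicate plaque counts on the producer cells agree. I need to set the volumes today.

Could the dilute inoculum have given me plaques without interfering RNA? That happens with segmented genomes when the producer cell makes the defective segment unnecessary, so particles lacking it can multiply and be counted. But this genome is one molecule. The interfering RNA also carries all the other genes needed for growth, and a particle without it cannot form a plaque. My counts therefore do track particles carrying it. I'll calculate volume as the desired plaque-forming units divided by titer, which gives equal volumes of the two lots, and proceed.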